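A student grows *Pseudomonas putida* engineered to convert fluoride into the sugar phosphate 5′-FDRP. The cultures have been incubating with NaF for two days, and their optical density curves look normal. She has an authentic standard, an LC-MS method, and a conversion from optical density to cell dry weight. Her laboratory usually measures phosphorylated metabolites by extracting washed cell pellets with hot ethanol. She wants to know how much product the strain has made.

**1. Which samples should she analyze, and why?**

She needs the spent medium above all, together with the wash and pellet. In this host, prolonged fluoride feeding is likely to leave most 5′-FDRP outside the cells. Her usual extraction alone could make a working pathway look inactive.

**2. Why do the product's charge and the normal growth fail to guarantee retention?**

Charge restricts diffusion only across an intact bilayer. Fluoride can damage membranes in part of a population while overall turbidity keeps rising. She can check by comparing propidium iodide fluorescence per unit of cell density after a day with NaF, equimolar NaCl, or no added salt. Extra staining with NaF alone indicates fluoride-associated damage, although an exporter could still contribute to release.

**3. How should she calculate production?**

For each fraction, she multiplies concentration by volume, divides by the recovery of a spiked standard, and scales to the same culture volume. Pellets must be spiked before extraction. She then divides the summed amounts by cell dry weight. The medium amount divided by the sum gives the extracellular share, for which no precise value is established.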